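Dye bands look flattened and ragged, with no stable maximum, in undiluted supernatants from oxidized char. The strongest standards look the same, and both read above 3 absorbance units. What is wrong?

The solutions are almost certainly too concentrated for the spectrophotometer. Above 3 absorbance units, less than 0.1% of the light reaches the detector, so stray light flattens the peak and noise makes it ragged. Seeing the same thing in the standards shows that you don't need a char effect to explain it.

Dilute a strong standard and a supernatant tenfold and fiftyfold in the same background solution, at the same pH. A smooth band with a stable maximum should return.

- If it does, dilute everything to read between about 0.1 and 1.0, recalibrate in that range, and discard the saturated readings. Two dilutions within range should give the same original concentration. A 1 mm cell cuts absorbance tenfold if you'd rather dilute less.
- If only the supernatants still look odd, check for fines or leached organics, both common with oxidized char. Centrifuge harder and subtract a char-only blank at the same dilution. If the corrected peak is shifted from the standard's, leached material may be binding the dye. A blank cannot fix that, so don't calculate uptake from those readings.
- If dilute standards remain ragged, redo the blank in a clean cuvette, then check the fill height and lamp.

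Should your supernatants prove nearly as concentrated as the starting dye, use more char or less dye next time so that the uptake is large enough to measure.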